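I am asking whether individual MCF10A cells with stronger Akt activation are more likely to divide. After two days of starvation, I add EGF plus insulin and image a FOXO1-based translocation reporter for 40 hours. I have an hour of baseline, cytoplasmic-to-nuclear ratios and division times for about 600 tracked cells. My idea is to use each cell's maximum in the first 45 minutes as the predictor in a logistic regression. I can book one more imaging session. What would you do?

A regression on that maximum would credit Akt with a signal that is partly independent of it. With your cells and stimulus, the reporter needs about an hour to become specific, and the initial export probably involves additional kinases. Subtracting the baseline will not help, because the growth factors themselves trigger that export. Build the predictor from later frames.

1. Spend your session on four conditions: no stimulus, stimulus after vehicle, stimulus after MK2206, and stimulus after ipatasertib. Titrate the drugs beforehand to the lowest doses giving full inhibition. Expect inhibited cells to rise temporarily and then remain low, while vehicle cells stay high.

2. At every frame, calculate each condition's median change from baseline in the ratio, R. Divide each inhibitor's change by the vehicle's change. Frames become usable once both fractions hold near zero. Until you have checked this with your own construct, start at 90 minutes.

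3. Make sure the inhibited cells end up near or below the unstimulated ones. In a spare stimulated well, add inhibitor during the plateau and confirm that R declines.

4. End each dividing cell's trace about 75 minutes before its abrupt mitotic fall in R. Otherwise, shape changes caused by division will leak into your predictor.

5. Inspect the traces for a ceiling. Strong stimulation can squeeze cells together for the first 4-8 hours, even after the signal is specific. Your long recording lets you start beyond this, and 8.5-40 hours is a reasonable window for a question about division.

6. Use each cell's median R over its retained frames in that window as the predictor. Subtract its prestimulation median if you want the induced change, and then fit your regression.

Expect substantial overlap between dividing and non-dividing cells, even if higher activity goes with division. Should you also want to describe Akt during the first 45 minutes, measure Akt or PRAS40 phosphorylation in parallel cultures.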